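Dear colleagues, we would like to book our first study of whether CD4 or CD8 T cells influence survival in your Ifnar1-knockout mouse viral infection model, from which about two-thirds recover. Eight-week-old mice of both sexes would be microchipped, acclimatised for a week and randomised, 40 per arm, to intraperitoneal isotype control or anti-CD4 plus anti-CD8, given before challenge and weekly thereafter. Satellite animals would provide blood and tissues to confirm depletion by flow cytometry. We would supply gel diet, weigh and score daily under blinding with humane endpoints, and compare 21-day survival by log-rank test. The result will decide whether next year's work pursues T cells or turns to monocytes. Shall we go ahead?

A model in which about two-thirds of mice recover leaves room for survival to move in either direction. As a rough estimate, 40 per arm would reliably detect a fall to one-third or a rise to about 95%, which is reasonable for a first search for large effects. Incomplete depletion could hide an effect, but weekly dosing and satellite checks of both blood and tissues address that. The isotype arm accounts for injection and antibody load, and gel diet limits deaths from poor intake alone.

The harder issue is what removing both subsets together can show. Without type I interferon signalling, virus tends to spread widely, so T cells may be both necessary for clearance and a source of lethal injury. CD4 cells might protect by supporting antibody production, for example, while CD8 cells damage heavily infected tissue. Removing the former would lower survival, removing the latter would raise it, and removing both could leave it near two-thirds. Flow cytometry would confirm excellent depletion, and the programme would turn to monocytes even though both subsets mattered. Weights and clinical scores would not reliably expose this, because they reflect the same net effect.

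Combined depletion is still worth keeping. If the subsets compensate for each other, only their joint removal may reveal a contribution, and any clear survival difference would implicate T cells. The weakness lies in a null result, which is precisely the outcome that would redirect a year's work.

The study should therefore be booked with one change: add anti-CD4-only and anti-CD8-only arms alongside the two planned, and base the decision on all four. Whether opposing effects occur with this virus is unknown, but it is quite certain that two arms could not distinguish cancellation from no effect, and that risk justifies the additional animals.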